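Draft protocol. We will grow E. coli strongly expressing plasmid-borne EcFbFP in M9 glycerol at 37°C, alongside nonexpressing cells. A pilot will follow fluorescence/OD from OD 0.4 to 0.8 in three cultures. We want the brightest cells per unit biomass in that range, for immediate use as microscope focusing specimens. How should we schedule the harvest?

Comments. Autofluorescence is the obvious concern, but the nonexpressing culture lets you subtract it. More interesting is your reliance on a level set by both manufacture and loss, which misleads when read as manufacture alone. T cells that rapidly digest dye-labelled protein, for instance, seem to have made less. In your medium, EcFbFP fluorescence/OD can fall, partly through degradation, and mimic a promoter switching off.

That mistake requires an inference about the promoter, and you are making none. You want brightness itself, so a dimmer culture is a worse specimen whatever the reason. Proceed as drafted.

1. Read the pilot at 450 nm excitation and 495 nm emission.
2. Subtract the control's fluorescence/OD and average the three cultures.
3. Harvest future cultures at the OD giving the highest value, even if it is the earliest.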